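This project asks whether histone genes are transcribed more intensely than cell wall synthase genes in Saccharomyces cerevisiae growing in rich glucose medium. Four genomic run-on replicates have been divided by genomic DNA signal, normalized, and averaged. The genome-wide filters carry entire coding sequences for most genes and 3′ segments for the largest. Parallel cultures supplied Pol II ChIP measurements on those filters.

Run-on values come from labeling elongating transcripts, and even after DNA normalization they fall more sharply with gene length than ChIP values. That surplus would flatter the short histone genes, and merely aligning the probe classes would preserve it.

We will therefore standardize both log2 datasets across all shared genes and fit lowess length curves for each assay within each probe class. Each run-on score will become z − (run-on curve − ChIP curve) before rescaling and comparison. This takes ChIP's trend as real and has support from only one platform, so we will first verify that our curves differ.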